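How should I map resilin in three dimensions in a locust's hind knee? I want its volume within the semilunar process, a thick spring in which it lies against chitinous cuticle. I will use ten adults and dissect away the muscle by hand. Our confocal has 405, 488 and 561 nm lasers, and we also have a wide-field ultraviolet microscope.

Best answer: You need to pick out one material optically while another sits in the same light path. Surrounding tissue can emit or absorb at your chosen wavelengths, and its effect then gets booked to the target. Brain imagers meet this when a running mouse's cortex brightens through the skull independently of calcium, possibly because narrowing vessels leave less blood to absorb light.

Your bystander would add light of its own. In adult froghopper and planthopper energy stores, chitinous cuticle glows blue at 405 nm, and confocal autofluorescence fails to distinguish it adequately from resilin. I suspect that counting blue voxels would exaggerate your locust's resilin too.

Try the method that works in those insects. Photograph the piece under wide-field ultraviolet, then stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Record resilin at 488 nm excitation and 520–580 nm emission, and cuticle at 405 nm and 410–465 nm. Use an unstained piece to set the detector offset against cuticle's weaker glow at 488 nm. The dye needs validating in locusts, so measure volumes only if the stained regions match the resilin in your photographs.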